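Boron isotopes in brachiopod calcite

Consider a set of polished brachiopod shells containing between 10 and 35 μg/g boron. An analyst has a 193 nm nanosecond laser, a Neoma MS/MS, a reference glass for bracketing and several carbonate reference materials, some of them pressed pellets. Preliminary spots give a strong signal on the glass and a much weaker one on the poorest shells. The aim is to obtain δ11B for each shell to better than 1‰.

The most important decision is to give shell and glass the same beam diameter. Widening only the shell beam improves the signal but raises the measured δ11B. This is the reverse of the behaviour predicted from plasma loading and familiar from older instruments. The pre-cell filter removes scattered calcium and argon background, but leaves this laser-induced bias.

Nor should the beam be narrowed on fast-ablating materials to balance the mass removed. Equal diameters work best even for a pellet ablating about twice as fast as glass. Wider beams may produce coarser aerosol, although that explanation is untested.

1. Select the diameter on the shell with least boron. About 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰ and needs roughly 10 μg/g boron. Start at 50–80 μm, 4.5 J/cm² and 12 Hz.
2. Apply the same diameter, within 10 μm, and the same fluence, repetition rate and mode to the glass. Whenever one beam grows, enlarge the other and verify accuracy again.
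3. Holding the glass beam constant, measure a homogeneous carbonate three times each at smaller, equal and larger diameters. Plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)². Expect a roughly level but noisier trend below one and a climb above it. The session must resolve shifts below 1‰. Repeat with shallow transects, where a persisting rise argues against down-hole fractionation.
4. Calculate measured minus accepted δ11B for secondary standards covering the shells' textures and B/Ca ratios. Offsets should fall within combined uncertainty, without trends against signal or B/Ca.
5. Clean the skimmer cone between sessions, since deposits introduce their own bias.

The evidence for the rise is still thin, and its slope changes with material and mode, so the plot provides no universal correction. Establish its sign and size afresh for another laser, tuning or spectrometer, especially one lacking a pre-cell filter.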